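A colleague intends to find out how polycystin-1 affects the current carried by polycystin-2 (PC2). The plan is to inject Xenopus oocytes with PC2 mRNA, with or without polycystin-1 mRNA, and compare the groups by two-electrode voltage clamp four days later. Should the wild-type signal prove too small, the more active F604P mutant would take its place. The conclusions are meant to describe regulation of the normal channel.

Keep wild-type PC2, inject 90 ng per oocyte and move the recording to day 7. A dose that works at a week gives no detectable current on days 3–5, so the proposed schedule would send you to the fallback even with a perfectly good construct.

That fallback could reverse your conclusion. Polycystin-1 roughly doubles wild-type current and surface expression and lessens outward rectification. With F604P, it lowers inward current, increases rectification and leaves surface expression unchanged. The mutation is probably responsible, although the mutant is used at a third of the dose, so expression load or subunit ratio could contribute.

Revise the procedure as follows.

1. Deliver 50 nL containing wild-type mRNA at 1.8 µg/µL, with or without polycystin-1 mRNA. Use polycystin-1 with an engineered immunoglobulin kappa signal peptide, since the effects above apply to that form and would need checking with the unmodified protein.
2. Prepare spares, water-injected controls and a group co-injected with wild-type and dominant-negative D643K mRNA at 1:1. This pore mutant suppresses PC2 current and spares background.
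3. Shake continuously for seven days. ND96 with antibiotic at 16–18 °C is a conventional starting point.
4. Clamp at −50 mV in buffered 100 mM NaCl without added calcium. Apply 400 ms steps from −100 to +100 mV in 20 mV increments, and measure at the end of each.
5. Look for slightly outward-rectifying current that persists during depolarization, unlike the much smaller, decaying background. Switching to 100 mM KCl should increase inward current and straighten the current–voltage curve.
6. Accept the current as PC2 when it exceeds same-age water controls and D643K suppresses it. Resistant current points to leak or endogenous channels.

Drop the mutant fallback and book the rig for one week after injection.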